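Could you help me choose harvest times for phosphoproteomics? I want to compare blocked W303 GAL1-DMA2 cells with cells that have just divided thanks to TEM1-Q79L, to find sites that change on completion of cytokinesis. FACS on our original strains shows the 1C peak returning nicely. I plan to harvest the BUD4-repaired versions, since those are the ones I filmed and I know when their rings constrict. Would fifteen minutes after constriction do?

First establish which cells actually divide. Your FACS describes truncated Bud4. With the repaired gene, expect TEM1-Q79L to restore septin clearance, constriction and colony growth while division still fails by cytometry. Your "divided" sample could consist largely of unseparated cells.

Assemble control, GAL1-DMA2, TEM1-Q79L and double strains with each allele, using matched septin and myosin tags. Avoid bud4Δ, which promotes clearance unaided. Spot all eight and follow their DNA into the second cycle, adding galactose 30 minutes before G1 release and keeping uninduced controls. Film the repaired set and at least the truncated blocked and suppressed strains every two minutes.

After checking that both backgrounds show the block, tabulate clearance, constriction, 1C return and growth separately for each. Harvest where 1C returns, probably in the truncated pair, using that pair's own timing. If you can afford the repaired pair too, label it by the steps it completes. It may capture a later septation or separation defect, although why the alleles differ is unknown.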